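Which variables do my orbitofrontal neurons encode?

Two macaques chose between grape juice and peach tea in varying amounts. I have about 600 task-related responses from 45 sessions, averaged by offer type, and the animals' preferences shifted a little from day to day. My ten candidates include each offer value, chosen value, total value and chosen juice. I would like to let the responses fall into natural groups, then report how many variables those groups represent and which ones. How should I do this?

Your value variables are correlated, and shifting preferences blur chosen value, so real clusters may merge. Centre and normalise responses and candidates, add mirrored responses, and run spherical k-means across cluster counts. Score each candidate subset by adjusted mutual information (AMI) between the clusters and nearest-signed-variable labels.

The peak tends to undercount, perhaps giving two where regression supports four. Set the count by regression, adding variables while each explains another 5% of responses, then take the best AMI subset of that size. Evidence on the shortfall is thin, so check recovery of simulated variables.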